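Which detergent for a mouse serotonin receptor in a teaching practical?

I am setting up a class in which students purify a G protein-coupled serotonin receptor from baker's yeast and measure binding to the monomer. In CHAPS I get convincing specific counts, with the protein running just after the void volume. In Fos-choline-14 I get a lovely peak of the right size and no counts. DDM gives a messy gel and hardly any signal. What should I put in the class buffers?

Your CHAPS activity runs near the void, so it probably belongs to incompletely dissolved clusters of lipid and receptor. Fos-choline-14 breaks those up at the cost of binding. Try it as your main detergent, with CHAPS as a protective additive.

Solubilize in **0.25% Fos-choline-14 and 0.1% CHAPS** (w/v), then make both column buffers with **0.1% of each**. Keep 1 µM ligand present, along with cholesteryl hemisuccinate at 10% of the detergent mass.

Someone will object that CHAPS needs about 0.5% to form micelles. Here Fos-choline-14 does that job. Raising CHAPS to 0.5% or 1% while cutting back Fos-choline-14 is likely to hand you your early peak again, so always have at least as much Fos-choline-14 by weight.

Rehearse before term, because these amounts were worked out for melatonin receptor MT1 and may not transfer. Assay the monomer fractions themselves, and check their size by negative stain. If tuning is needed, leave Fos-choline-14 alone and find the smallest CHAPS dose that retains binding. Warn the students that even a good batch may appear only about a tenth active.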